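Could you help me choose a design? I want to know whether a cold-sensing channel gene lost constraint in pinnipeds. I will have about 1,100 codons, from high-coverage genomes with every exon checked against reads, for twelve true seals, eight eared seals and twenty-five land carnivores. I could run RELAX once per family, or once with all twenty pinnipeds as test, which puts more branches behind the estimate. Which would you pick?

People usually worry first about assembly errors imitating relaxed selection, but your read checks largely dispose of that. What concerns me is that the second design summarises a mixture with a single fitted value. Such values tend to follow whichever component carries most weight, leaving the others poorly represented.

Immunologists meet this when they titrate a peptide on mixed T cells. The dose giving half the maximal response reflects the majority, and a far more sensitive minority hardly moves it.

Your equivalent of that midpoint is K, the selection intensity shared by all test branches. If one family has lost constraint and the other dominates the fit, you could conclude that the gene never relaxed. I can't tell from species counts which would dominate, or whether they differ at all.

Choose the runs by family. A pooled test can show significant intensification (K > 1) even when one family is significantly relaxed (K < 1), and living in the same sea doesn't prevent it. Include each family's internal branches, set the land carnivores explicitly as reference, and leave the other family unlabelled so that it enters neither set. Adjust the p-values for multiple tests. Splitting does cost power, so treat a nonsignificant family as inconclusive. Run the pooled version too, but use it as your summary only if the family estimates point the same way.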